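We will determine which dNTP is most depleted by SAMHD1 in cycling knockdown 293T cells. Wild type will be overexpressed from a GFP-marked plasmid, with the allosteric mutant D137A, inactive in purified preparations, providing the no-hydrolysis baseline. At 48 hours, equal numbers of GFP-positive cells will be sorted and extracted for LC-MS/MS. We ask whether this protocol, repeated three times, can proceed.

**Review.** Uneven transfection efficiency is the obvious objection, but sorting answers it. I am less comfortable with a baseline whose inactivity is assumed at high dose. Modifications that weaken a function seldom guarantee its absence, and a small remainder can have a large effect. Bacteria with the supply of a receptor sugar disrupted can still leak potassium almost normally when colicin N attacks, perhaps because traces of receptor persist.

Here the modification spares the catalytic site, and overexpression may compensate for poor activation. Any resulting hydrolysis would lower the baseline, understating depletion and possibly reordering the four nucleotides.

D137A can produce pools intermediate between empty vector and wild type in this system. The literature is inconsistent, so the applicants should determine where it falls in their hands. They should add empty vector and adopt the catalytic-site mutant D207N as the baseline, expressed as strongly as wild type. I recommend proceeding once a pilot confirms that D207N matches empty vector for all four dNTPs.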